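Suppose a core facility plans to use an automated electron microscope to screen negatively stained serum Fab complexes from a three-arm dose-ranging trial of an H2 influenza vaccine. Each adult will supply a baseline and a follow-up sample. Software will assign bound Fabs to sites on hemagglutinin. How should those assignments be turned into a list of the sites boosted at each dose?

Most people would subtract baseline sites from follow-up sites on H2. However, a site registers only if Fabs bind, survive purification and occupy enough sampled particles to form a class. Boosting does not ensure all three, so absence means only "undetected." Changing the antigen gives another chance: Fabs can newly appear on H1 while remaining invisible there on H2, though the evidence is one donor's single epitope. Therefore, image both samples on each antigen separately, compare within antigens, and add new H1-only sites to each dose's list when quantitative competition on H1 shows a rise.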